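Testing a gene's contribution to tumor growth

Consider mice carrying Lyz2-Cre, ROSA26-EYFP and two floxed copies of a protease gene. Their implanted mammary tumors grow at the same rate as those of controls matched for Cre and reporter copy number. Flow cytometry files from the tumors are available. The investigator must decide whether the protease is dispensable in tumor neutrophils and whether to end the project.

First measure labeling inside the tumor, gating neutrophils by surface markers and setting the EYFP threshold with a Cre-negative tumor-bearing control. Healthy spleen suggests 60–80%, but tumor labeling can be around 20% for neutrophils and 50% for monocytes, macrophages and CD11b+ dendritic cells. Neither homozygous Cre nor excellent lung labeling excludes this. The evidence is inconsistent across laboratories, which makes your own measurement essential.

Next, sort positive and negative neutrophils and test the protease locus for deletion, because loci recombine differently. If most cells retain the gene, unchanged growth cannot establish that it is dispensable.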